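What happens to a measurement when its negative control is slightly positive?

RNA researchers test whether short sequences block a splice site by comparing them with a "neutral" insert. That insert sometimes harbours an overlooked blocking motif of its own. A true blocker then scores much like the control and is dismissed.

Veterinary pathologists look for injection damage by comparing horse skin biopsies. Shaving and antiseptic scrubbing can ulcerate even the control sites, invisibly to the eye, so a formulation that harms the surface may appear to add nothing.

In each case, the control's own activity is silently deducted.

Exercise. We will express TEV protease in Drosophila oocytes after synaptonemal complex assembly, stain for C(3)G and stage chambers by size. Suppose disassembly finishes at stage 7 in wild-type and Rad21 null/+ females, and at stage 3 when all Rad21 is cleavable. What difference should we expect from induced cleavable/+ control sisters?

Solution. These controls get a share of the treatment, and any response to it narrows the comparison. The sisters resemble the insert in being presumed neutral, and the scrubbed skin in being injured: unlike null heterozygotes, they lose subunits already in place. They might finish near stage 5, making a four-stage effect look like two.

That size cannot be deduced from the analogy. It is a particular finding that destroying one allele's cohesin can give about half the phenotype despite haplosufficiency, with no proven mechanism and mixed results elsewhere. Check it by scoring the sisters as a partial-loss group, and measure each genotype against matching protease-free siblings, using about 30 ovarioles apiece.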